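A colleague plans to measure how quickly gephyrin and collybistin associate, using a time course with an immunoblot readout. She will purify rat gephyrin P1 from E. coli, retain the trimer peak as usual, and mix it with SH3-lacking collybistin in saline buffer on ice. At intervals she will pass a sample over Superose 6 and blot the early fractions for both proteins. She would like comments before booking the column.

The gephyrin pool needs changing, because lipid-free trimers show no collybistin complex by size exclusion, and she risks a series of blanks. She should retain the higher oligomers (apparent mass near 1.2 MDa), which do assemble, or give her trimers Folch brain lipids in dodecyl maltoside. Combining oligomers and lipid yields the most.

Her reference point should be 1.5 nmol of each component in 90 µL after 30 minutes on ice, with 0.01% detergent in the running buffer and matching single-protein controls. She should get that working with oligomers and Folch before varying the time.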